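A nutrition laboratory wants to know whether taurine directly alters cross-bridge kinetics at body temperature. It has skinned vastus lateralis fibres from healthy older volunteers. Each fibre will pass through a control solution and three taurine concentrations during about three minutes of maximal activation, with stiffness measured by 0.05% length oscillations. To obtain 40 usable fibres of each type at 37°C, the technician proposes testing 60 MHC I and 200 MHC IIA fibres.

1. Why is the usual oversampling of fast fibres wasteful here?

It treats heat fragility as unavoidable, although damage appears to depend on protocol. Suitably prepared, both types suffer only around 5% exclusions.

2. What should the technician do?

The technician should glutaraldehyde-fix both ends, activate first at 15°C and keep oscillations tiny at 37°C. Allowing 5–12% exclusions, 40/(1 − exclusion fraction) gives 43–46 fibres per type.

3. How should this allowance be checked?

Supporting evidence is narrow, so track tension loss by type and solution. Exclusions clearly above 12% call for inspecting fixation and handling before cooling.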